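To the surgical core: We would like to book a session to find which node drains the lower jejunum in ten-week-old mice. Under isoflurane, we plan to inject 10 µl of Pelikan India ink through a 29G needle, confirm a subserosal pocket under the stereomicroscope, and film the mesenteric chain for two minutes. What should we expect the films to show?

Reply: The usual fear with so thin a wall is injecting into the lumen, but your check for a pocket covers that.

We would look harder at the assumption that something easy to see will also travel. A marker reveals a route only if it gets into it. If it stays where it was put, an open route looks just like a closed one.

Your marker is India ink, and in the mouse intestinal subserosa it forms a tidy deposit with no visible drainage. Expect a black spot and pale nodes, which could be mistaken for a segment that doesn't drain to the chain.

Black inks are not interchangeable here, possibly because of their particles or binders, though that is untested. Please bring Chinese calligraphy ink, such as AMI, which stays local and reaches the node within seconds. Graphite stalls as India ink does, while 2% Evans or Chicago blue spreads too widely to tie a segment to its node. We will first try 10 µl of your ink, as supplied, in the ileum, and accept it if the deposit stays compact and a vessel and node darken within a minute. With that ink, the lower jejunum should mark the third and fourth small-intestinal nodes, counting from the proximal end.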